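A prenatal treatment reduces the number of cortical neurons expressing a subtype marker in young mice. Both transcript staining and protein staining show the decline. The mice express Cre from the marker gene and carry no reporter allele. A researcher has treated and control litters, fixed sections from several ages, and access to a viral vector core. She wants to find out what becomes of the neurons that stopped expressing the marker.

Question 1: Could a Cre-dependent virus label those neurons, and how should she find out?

Answer: It could. Marker loss seems to imply Cre loss, but Cre protein may outlast transcription or be supplied by transcription too weak to detect. She should first measure driver specificity in age-matched controls as the fraction of Cre-positive cells expressing the marker. At the injection age, she should then stain both groups for Cre protein with marker protein, and separately with marker transcript. For each animal, she divides Cre-positive, marker-negative cells by all Cre-positive cells. A higher fraction after treatment, with stable total Cre counts, indicates that affected cells are accessible. Repeating this across ages defines her injection window.

Question 2: How should she label and count the cells?

Answer: She should inject promptly within that window, using a fast Cre-dependent vector. Herpes simplex vectors label within about three days, whereas AAV usually peaks after weeks. Her population consists of all transduced cells that had sufficient Cre between injection and collection. She should count them all before classifying them by marker and transmitter phenotype, for example with GABA and VGLUT1 staining. Dismissing marker-negative cells as leak could severely underestimate the treatment effect.

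Question 3: Which checks and limits apply?

Answer: She should measure leak in Cre-negative animals and assess death with apoptosis staining and total neuron counts. Next, she subtracts the control count of labeled, marker-negative cells from the treated count and divides by labeling efficiency. If this is smaller than the fall in marker-positive cells in the same region, some affected cells probably escaped labeling. Staining at collection cannot place a cell's marker loss before or after injection. The evidence is thin and comes from neonatal mice, and the mechanism and duration of retention are unknown. She cannot assume access to cells silenced long ago or cells that never activated the driver. If her stain shows no Cre in affected cells, she needs an earlier injection or a permanent lineage label.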